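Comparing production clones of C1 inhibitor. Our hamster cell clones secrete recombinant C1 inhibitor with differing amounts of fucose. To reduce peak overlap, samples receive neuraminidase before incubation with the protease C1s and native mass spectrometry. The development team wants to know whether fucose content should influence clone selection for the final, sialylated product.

Equal binding after digestion could wrongly clear fucose as irrelevant. A retained sugar can lose its effect when the glycan tips are removed, and C1 inhibitor needs its own check.

1. Give untreated and completely desialylated aliquots the same substoichiometric C1s dose, so only digestion differs.
2. For matched forms, calculate F = (complex/free intensity with one fucose)/(complex/free intensity without). Use three independent experiments to estimate uncertainty.
3. Rely on digests only if both F values agree within assay tolerance. If untreated spectra cannot be resolved, leave the question open, because the product keeps its sialic acids.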